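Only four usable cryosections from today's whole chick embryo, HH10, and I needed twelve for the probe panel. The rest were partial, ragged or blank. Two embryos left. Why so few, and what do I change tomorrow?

My best bet is orientation. An HH10 embryo is several millimetres long but only about 100 to 200 µm thick over much of its length. Cut parallel to the blastoderm, it offers few sections, and any tilt or curl makes most of those partial or blank. Tomorrow, cut transversely at 12 to 14 µm. Even half a millimetre of your target region then gives about 35 to 40 sections.

If you were already cutting transversely, you may have been in the surrounding membranes or trimmed past the region. The other suspect is poor support from incomplete infiltration or leftover sucrose around the tissue. Look at today's rejects first: intact tissue that comes and goes means position, holes or tearing within smooth OCT mean embedding, and ragged OCT means blade or temperature.

Fix flat in 4% PFA if you haven't already, trim the membranes to a small rectangle, and cryoprotect in 15% then 30% sucrose, overnight for the last step. Wick off the excess, leave in OCT for 30 minutes, then transfer to fresh OCT. Lay the embryo straight under a dissecting scope, mark the head end and its position on the mould, and freeze on dry ice. Mount the block so that you cut across the body axis.

Use a fresh blade at about minus 20 °C, stop coarse trimming well short of your mark, and check unstained sections under a microscope as you approach. Deal consecutive sections across twelve charged slides, then repeat, so each probe gets several sections at comparable levels. Dry them for an hour so they stay on.

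Cut one embryo before embedding the other. If it still tears, embed the last in 7.5% gelatin with 15% sucrose and cut at minus 25 to 30 °C, which supports young embryos well. If you need the frontal view, freeze it flat on a previously faced OCT block, keeping the head angle and chuck rotation unchanged so it lies in the cutting plane. Multiplex the probes too, since twelve matching sections is unrealistic.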